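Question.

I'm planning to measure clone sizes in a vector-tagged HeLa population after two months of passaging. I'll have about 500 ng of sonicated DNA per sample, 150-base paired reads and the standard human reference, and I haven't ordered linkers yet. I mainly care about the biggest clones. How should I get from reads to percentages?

Best answer. You will have to decide how good a match must be before it counts. Wherever some real cases match imperfectly, a strict definition undercounts them. People mapping protein phosphorylation run into this: they list only sites that fully fit an antibody's advertised motif, although the antibody detects partial fits too.

Your imperfect matches would be integrations where HeLa differs from the reference. Every read from such a site carries the same differences, which is probably why an occasional clone fails an identity filter almost completely. You would then crown the wrong winner and overstate everyone else.

So avoid the 95% whole-read BLAT cutoff, which can wipe out even your largest clone without warning. Run BWA-MEM, insist that the three genomic bases next to the vector match exactly, and require 60 aligned bases and high mapping quality. Choose that quality threshold using single-cell clones of known copy number, checking each for missing sites.

Also, order linkers with a unique molecular identifier (UMI), such as two random six-base blocks around a fixed anchor. Big clones use up the possible shear lengths, so length counts understate them even after correction, and raw reads can come closer. Report each site's distinct UMIs divided by the total over all sites.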